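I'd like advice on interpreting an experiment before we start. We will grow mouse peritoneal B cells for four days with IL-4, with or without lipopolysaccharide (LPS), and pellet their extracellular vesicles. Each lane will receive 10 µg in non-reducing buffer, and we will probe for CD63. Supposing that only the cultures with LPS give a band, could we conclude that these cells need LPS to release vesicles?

Many people would first ask whether reduction had destroyed the epitope, but your buffer rules that out.

My concern is the step from one undetected feature to the absence of everything that might carry it. A selective test is silent both when its targets are gone and when they come in a form that it misses. Sugar chemists see this when a galactose-removing enzyme leaves certain capped zebrafish chains untouched, so that they score terminal galactose as absent even though their usual standards digest perfectly.

Your LPS lane, like those standards, would prove only that the reagent works. The other lane might hold plenty of vesicles with little CD63, and you would have mistaken a difference in composition for a requirement for release. You could claim only that CD63 was undetected.

In splenic B cells cultured for seven days, IL-4-only vesicles reliably blot for CD9, but not for CD63 or CD81. LPS makes CD81 strong, and LPS plus IL-4 makes CD63 strong. Nobody knows why, and your cell source and timing differ, so this is a suspicion to test. Pilot all three markers in both groups at 10 µg per lane, including processed cell-free medium and the debris marker calnexin. If the IL-4 preparation shows CD9 above the medium control without calnexin, qualify it by CD9 and drop the claim.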